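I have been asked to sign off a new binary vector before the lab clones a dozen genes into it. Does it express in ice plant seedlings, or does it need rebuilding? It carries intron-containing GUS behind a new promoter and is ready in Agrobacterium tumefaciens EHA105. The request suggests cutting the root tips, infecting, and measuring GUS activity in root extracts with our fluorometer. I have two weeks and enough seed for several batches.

My verdict will depend heavily on what I grind up. When three- to five-day-old ice plant seedlings receive EHA105 with pBISN1, root tip removal increases the share that stain for GUS. The roots themselves don't stain, however. Blue tissue appears chiefly in the cotyledons and less often in the hypocotyl. If I test only roots, I could have the lab rebuilding a perfectly good vector.

That pattern comes from staining with pBISN1, and it isn't established for our promoter or for activity in extracts. I therefore need to compare organs before the main harvest.

1. I'll use four-day-old seedlings and remove their root tips. I mustn't let the schedule slip, because with pBISN1, seedlings wounded and infected at seven days rarely stain, and then only in the hypocotyl.
2. I'll induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone, then resuspend them in Murashige and Skoog medium at 2.5 × 10⁹ cfu/mL.
3. I'll co-cultivate for two days, wash the seedlings, and give them one day of recovery with timentin.
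4. I'll divide that single batch into cotyledons, hypocotyls and roots. This is the step I can least afford to skip, since it tells me where a test of the vector means something.
5. I'll extract equal amounts of each organ and run the fluorometric assay that I intend to use for the sign-off. The intron prevents any remaining bacteria from making active GUS, so reporter activity reflects expression by plant cells.
6. I'll take the organ with the strongest signal forward to the larger harvest, with cotyledons as the first candidate.

Suppose the root extract reads at background while the cotyledon extract is clearly active. That would mean the vector expresses in these seedlings. In that case I'll approve it and write the organ to harvest into the cloning group's instructions.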